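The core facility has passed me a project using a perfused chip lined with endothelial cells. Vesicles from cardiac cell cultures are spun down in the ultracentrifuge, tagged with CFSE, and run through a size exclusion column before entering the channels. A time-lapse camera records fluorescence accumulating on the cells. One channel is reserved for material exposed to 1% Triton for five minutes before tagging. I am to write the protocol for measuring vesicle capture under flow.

My most important step is to inspect what comes off the column after Triton, before any of it enters the chip. I will compare it with untreated eluate using particle counts, fluorescence and electron microscopy. If bilayers remain, lysis was incomplete. If I find fluorescent particles without bilayers, aggregates are likely, and a density gradient is worth trying.

I cannot simply call that channel background. The dye attaches to proteins whether or not a membrane surrounds them, and the column only separates by size. The treated channel could light up about as strongly as its neighbor.

Next I will estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton / particle count, assuming 100 nm vesicles. A ratio of just two or three may be marginal, so I will try more volume and more time, then inspect again.

Separate channels will receive buffer, dye alone, and unconditioned medium taken through the whole procedure. They cover autofluorescence, leftover dye and serum particles, but say nothing about aggregates released by the cardiac cells.

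Both arms must start from equal material and receive equal eluate volumes at the same flow rate. Serial dilutions of untreated eluate will tell me whether the camera could register a substantial loss.

At a fixed time, I will measure area brighter than a blank-derived threshold, excluding large autofluorescent debris. The percentage remaining is 100 × (treated − dye-only) / (untreated − dye-only), and its confidence interval must come from independent preparations.

If little remains, the source is detergent-sensitive. If much remains, vesicle capture is still possible, but I can claim only cell-associated CFSE-labeled material. Nor would a nonsignificant difference rule out some loss. The evidence behind this concern is narrow and these checks are not proven remedies, so I will pilot them on our material first.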